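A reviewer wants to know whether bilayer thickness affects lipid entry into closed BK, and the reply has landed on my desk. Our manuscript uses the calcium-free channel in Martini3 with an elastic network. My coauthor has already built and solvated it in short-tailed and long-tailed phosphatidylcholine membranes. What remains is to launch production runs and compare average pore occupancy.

Water in the pore can decide both lipid occupancy and whether the membrane matters. Our model may stay hydrated where atomistic BK dewets, so these builds alone could suggest a thickness effect that a dry pore lacks. I will give each a dry twin, evacuating the cavity and applying ½k(R − r)² solely to water at distances r within R of its centre. I will tune k and R, beginning at 1.1 nm, and weakly restrain every backbone. With so little precedent, I will verify water counts and answer separately for wet and dry pores.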